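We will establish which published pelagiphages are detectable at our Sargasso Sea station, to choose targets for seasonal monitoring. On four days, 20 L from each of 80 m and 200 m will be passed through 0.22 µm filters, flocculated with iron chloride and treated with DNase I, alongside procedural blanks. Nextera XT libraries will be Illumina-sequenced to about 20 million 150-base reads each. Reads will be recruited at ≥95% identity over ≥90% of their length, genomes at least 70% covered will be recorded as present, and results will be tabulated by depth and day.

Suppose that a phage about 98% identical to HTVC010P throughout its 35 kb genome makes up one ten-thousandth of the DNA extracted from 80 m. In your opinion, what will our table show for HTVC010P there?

One ten-thousandth of 20 million reads is 2,000 reads, or 300 kb, giving about 8.6-fold depth across 35 kb. At 98% identity, a read averages three mismatches and your filter allows seven, so nearly all should recruit.

Could the 70% threshold still exclude it? With randomly placed reads, you need only about 1.2-fold depth to pass, and 8.6-fold covers over 99.9%. Divergent genomic islands can leave real phages partly covered, but yours is similar throughout.

The more serious concern is that Nextera XT under-represents AT-rich DNA, and HTVC010P is only about 30% GC. Usable depth would have to fall about sevenfold to fail, or perhaps four- to fivefold with patchy coverage. However, the bias acts relative to the rest of the library, and much of an upper-ocean virome is also AT-rich. As a rough allowance, a two- to threefold loss from bias, trimming and overlapping reads still leaves three- to fourfold depth.

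I would expect your table to show HTVC010P as present at 80 m on each day it has that abundance, with breadth of roughly 85% or more and depth probably below the ideal 8.6-fold. That entry would represent a closely related population, as your identity threshold intends.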